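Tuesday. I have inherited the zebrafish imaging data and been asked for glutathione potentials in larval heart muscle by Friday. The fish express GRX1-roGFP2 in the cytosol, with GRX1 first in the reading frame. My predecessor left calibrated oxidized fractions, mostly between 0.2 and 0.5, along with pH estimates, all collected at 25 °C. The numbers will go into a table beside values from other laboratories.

Most people would reach for roGFP2's familiar −280 mV, reasoning that glutaredoxin merely catalyzes. But fusing it on modifies the sensor itself, and this construct's midpoint is nearer −290 mV. The familiar number would leave every heart about 10 mV too oxidizing in that table.

I will convert each fraction f with E = −290 + 12.85 ln[f/(1 − f)] − 59.16(pH − 7), listing my midpoint and pH. Evidence for the shift is still sparse, so I should later check it by titrating both purified proteins together against DTT redox buffers.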